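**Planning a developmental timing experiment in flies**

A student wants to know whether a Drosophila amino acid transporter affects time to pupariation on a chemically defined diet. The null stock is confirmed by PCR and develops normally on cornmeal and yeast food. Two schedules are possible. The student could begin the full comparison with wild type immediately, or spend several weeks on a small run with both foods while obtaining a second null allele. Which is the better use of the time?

Check the stock on the food that the experiment will use, which means taking the second schedule. PCR confirms one locus, and healthy growth on cornmeal vouches only for growth on cornmeal. More replicates of the same stock cannot separate the transporter from other mutations it carries.

A background mutation can be almost silent on one diet and severe on another. This is known in *C. elegans*, where the stock RB2355 is badly delayed on *E. coli* HT115 but not OP50, without any RNAi. The cause is a mutation in the copper importer gene *chca-1*, rather than the listed *lev-1* deletion. For this fly stock it is a risk to check, with no reason to presume a second mutation or a role for copper.

1. Prepare the defined diet exactly as it will be made for the main experiment.
2. Collect mutant and wild-type eggs over the same short interval, and rinse away yeast paste and old food. Small admixtures can matter: in worms, 1% OP50 in the HT115 lessens the delay.
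3. Place equal numbers in replicate vials of each food, rear them together, and record time to pupariation.
4. Compare the mutant with wild type within each diet. Look for a lag beyond any slowing that the defined diet also causes in wild type.
5. If there is extra delay, time the independent null on the defined diet. Normal development in that null casts suspicion on the first stock's background.
6. Outcross the stock and time genotyped lines on the defined diet. Delay in a line that has lost the transporter allele points to another mutation.
7. Attribute the delay to the transporter when independent alleles share it and a wild-type copy rescues it.

If the small run shows no extra delay, proceed with the original stock. If only the original stock lags, use the independent null, or an outcrossed line that retains the allele and develops normally on the defined diet.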